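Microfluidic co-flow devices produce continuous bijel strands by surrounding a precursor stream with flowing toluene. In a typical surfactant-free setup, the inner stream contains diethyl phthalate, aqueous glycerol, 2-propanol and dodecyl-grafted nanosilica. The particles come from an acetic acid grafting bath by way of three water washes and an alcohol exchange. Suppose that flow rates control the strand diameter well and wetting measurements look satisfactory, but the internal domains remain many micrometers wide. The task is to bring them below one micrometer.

Raise the washed particles to pH 7–8 in water before they meet the 2-propanol. Add 0.1 M NaOH gradually to a measured endpoint, then centrifuge and redisperse twice in the alcohol.

Washing alone stops near pH 3, and the particles retain the effect of that acidity inside the device. The more ionized silica yields domains roughly one tenth as wide. Wetting measurements are a poor guide because contact angles shift only slightly, while reasoning from electrostatic barriers predicts the reverse trend. Since the mechanism remains unproven, verify the refinement by imaging across a strand.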